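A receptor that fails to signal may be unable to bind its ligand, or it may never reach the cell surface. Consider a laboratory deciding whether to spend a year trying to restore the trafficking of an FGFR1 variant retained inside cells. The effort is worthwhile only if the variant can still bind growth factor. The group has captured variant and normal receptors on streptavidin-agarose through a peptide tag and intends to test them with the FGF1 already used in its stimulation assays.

The pairing of FGF1 with streptavidin-agarose would catch an experienced biochemist's eye. This ligand can bind strongly to the support, so even a nonfunctional receptor may yield a convincing band and launch a futile rescue project. FGF2 is the better starting ligand despite being more basic, as net charge predicts background poorly.

Incubate the receptor beads with 5 µg FGF2 for one hour at 4°C, and carry the same volume of empty beads plus ligand through every step. Wash first in lysis buffer containing 0.3% Nonidet P-40 and afterward in PBS. Elute and immunoblot both proteins. Because the recommendation rests on little evidence, verify that normal receptor recovers far more ligand than bare resin does. Only then subtract the bare-resin signal and normalize to captured receptor.

Binding well above background gives the trafficking project a rational basis, although a claim of normal affinity requires lower ligand doses as well. The laboratory can keep FGF1 for stimulating cells, where no resin is involved.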